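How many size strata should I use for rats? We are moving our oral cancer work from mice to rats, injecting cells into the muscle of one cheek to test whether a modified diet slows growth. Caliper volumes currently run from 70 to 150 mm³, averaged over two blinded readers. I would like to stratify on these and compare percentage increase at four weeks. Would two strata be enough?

I would hold off on forming any strata from those numbers. Calipers span the muscle surrounding a buried tumor, and in mice a cheek with almost no tumor can read about 100 mm³. Both of your readers include that tissue, so blinding and averaging leave it in. You could end up stratifying on cheek thickness and then dividing by it.

The evidence is limited even in mice, and their numbers should not be transferred to rats. The anatomy raises the same concern, though, so slip some uninjected rats into a blinded session and see whether their readings overlap yours.

For baselines, take head CT scans. Use teeth and bone to straighten each image, register it to its mirror image, and total the extra tissue on the injected side. Check the overlays, scan uninjected rats to find the floor, and repeat some scans to estimate error. Then randomize within blocks of imaged volume, calculating percentage increase only between scans with baselines comfortably above that error.

If CT is unavailable, randomize on a fixed day after injection and compare absolute volumes at four weeks.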